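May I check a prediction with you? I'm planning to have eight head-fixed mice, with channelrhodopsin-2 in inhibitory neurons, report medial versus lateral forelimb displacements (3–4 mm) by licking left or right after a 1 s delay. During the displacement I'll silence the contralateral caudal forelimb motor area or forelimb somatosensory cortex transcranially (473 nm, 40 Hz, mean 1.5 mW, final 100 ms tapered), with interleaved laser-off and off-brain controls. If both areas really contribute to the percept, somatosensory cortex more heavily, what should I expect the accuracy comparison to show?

Let's imagine we reach the wrong conclusion even though laser-off and off-brain trials look perfect. Those controls cover baseline performance and distraction by the light, but they can't tell us what else the inhibition did inside the brain.

One possibility is that we disrupted lick preparation and called it perception. For that to explain the errors, inhibition would need to disturb the tongue-planning circuit and leave a lasting effect. That circuit is centred in anterolateral motor cortex, roughly 2 mm ahead of the caudal forelimb area. We also inhibit only one hemisphere, taper the light to limit rebound, and leave a second for recovery. Lick planning tolerates brief, early, unilateral disruption well, so this is unlikely to dominate. Normal lick latencies and omission rates would support that reading.

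The other possibility is spread. If we draw our two targets, they are neighbours, with centres roughly a millimetre apart, and transcranial inhibition can extend a comparable distance even at modest power. Some overlap is therefore likely. To erase the ranking, though, both beam positions would have to suppress the two areas almost equally, whereas suppression should be strongest under the beam. We should expect a narrowed difference. Spread matters more if we later argue backwards from a small motor-site deficit to an independent motor contribution, which would need recordings showing how much somatosensory activity was spared.

So, on your premise, we should see the highest accuracy on laser-off and off-brain trials, an intermediate value with motor cortex silenced, and the lowest with somatosensory cortex silenced, possibly still above 50%. We should compare the two drops directly within each mouse, separating medial and lateral trials to distinguish lost sensitivity from a side bias. The ordering is the prediction, and the ratio of the drops won't measure each area's share of the percept.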